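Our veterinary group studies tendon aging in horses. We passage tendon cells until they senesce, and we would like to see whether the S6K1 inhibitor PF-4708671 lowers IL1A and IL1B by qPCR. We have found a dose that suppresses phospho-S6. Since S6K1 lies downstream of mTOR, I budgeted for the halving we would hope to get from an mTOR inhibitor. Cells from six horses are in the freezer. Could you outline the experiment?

Change the expected halving first. Suppressing phospho-S6 shows that a drug is active without telling you how far cytokines will fall. In human fibroblasts undergoing RAS-induced senescence, LY2584702 suppresses that marker yet lowers your two transcripts much less than mTOR inhibition or S6K depletion would suggest. Your compound, species and trigger all differ, so check this in a pilot.

Until then, assume a 20% decrease, or 0.32 cycles. That is a cautious guess, and you may detect nothing.

Divide each horse's cells between vehicle and inhibitor, and find the standard deviation s of the paired ΔCt differences. For 80% power at two-sided α = 0.025 per gene, you need about 9.5(s/0.32)² + 3 horses. If s is 0.5, that means about 27, although six would suffice for a halving. If six is your limit, aim to exclude a large effect with a confidence interval.

Run Torin1 and S6K1/2 knockdown alongside, and confirm that your inhibitor leaves phospho-4EBP1 and growth arrest intact. Working controls make a small response believable, though S6K could still matter.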